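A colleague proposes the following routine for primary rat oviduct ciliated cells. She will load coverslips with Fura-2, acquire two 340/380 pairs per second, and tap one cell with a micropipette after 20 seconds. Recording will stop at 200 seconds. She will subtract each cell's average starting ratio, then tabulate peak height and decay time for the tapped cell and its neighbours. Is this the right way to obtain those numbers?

The two Fura-2 signals can decline at different rates in these cells, and division removes only their shared decay. The ratio can thus drift within her 200 seconds, and her subtraction would count that as response. A downward drift lowers peaks and shortens apparent recovery, while an upward drift does the reverse.

The most important addition is a 200-second recording with no tap, under her usual illumination. She should plot each channel and the ratio, both with and without background subtraction. If the drift is negligible beside the weakest neighbour's response, her routine can stand. If subtracting background removes it, that is the only change needed.

If drift remains, she should repeat the untapped recording for the same duration with far fewer exposures. A reduction points to bleaching or light damage. No change points to dye leakage, redistribution or a real shift in resting calcium, which would not be an artefact.

The first correction to try is then as follows.

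1. Fit D(t) = a·exp(−bt) to the whole-field ratio in the 40 frames before the tap. Do not anchor the fit with the last frames, because tapped cells generally have not returned to rest by then.
2. Fit the first 40 frames of the untapped recording made with usual illumination, and compare the extended curve with its remaining 180 seconds. If it misses, stop, since extrapolating could add error.
3. If it holds, correct each trace as R(t)·D(0)/D(t), where R is the measured ratio, and measure peak height and decay time from the result.
4. Confirm that cells which do not respond stay flat to the end.
5. Vary b across its uncertainty, and report how far both measurements move.

I would approve the plan with the untapped recording added, and allow the correction only if the early fit predicts that whole recording.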